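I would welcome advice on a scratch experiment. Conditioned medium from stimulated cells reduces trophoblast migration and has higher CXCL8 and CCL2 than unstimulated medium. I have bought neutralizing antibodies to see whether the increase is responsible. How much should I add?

Add enough to remove just the excess. Migration seems to require baseline amounts, so saturation could mask a rescue.

Try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL in your scratch assay, singly and combined, in both media, with IgG-matched isotypes. Shift the range if potency or load requires it. Select the lowest dose that brings stimulated-medium closure near the unstimulated isotype value without slowing unstimulated wells, then confirm it on independent batches.

The evidence for this two-sided response is slim, so check it with graded recombinant chemokines in unstimulated medium.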